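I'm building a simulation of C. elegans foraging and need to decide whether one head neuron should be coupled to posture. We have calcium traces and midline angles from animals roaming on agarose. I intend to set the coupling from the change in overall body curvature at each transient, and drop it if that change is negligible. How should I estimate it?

Your angles arise from a travelling wave with turns superimposed. These tend to trade off, so steady overall curvature could make you delete a real coupling.

Estimate two couplings. Obtain principal components from wild-type postures spanning travel and turns. Rebuild each frame from the first two to get undulation, and subtract that from the posture to get turning. Sum absolute angles within each part, then average both amplitudes around transients during forward crawling. Consider dropping the link only if both stay flat. Any association leaves the direction of causation open.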